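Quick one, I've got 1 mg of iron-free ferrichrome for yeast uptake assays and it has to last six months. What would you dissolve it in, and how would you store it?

I'd dissolve it in sterile ultrapure water at 1 mM and freeze single-use aliquots. Iron-free ferrichrome is about 688 g/mol, so add 1.45 mL straight to the supplier's vial, after tapping or spinning the powder down.

Dispense 25 to 50 µL portions into sterile polypropylene screw-cap tubes and keep them dark at −20 °C in a freezer without automatic defrost, or at −80 °C. Either should cover six months. Avoid transferring it to glassware, which can contribute iron, and skip filtering unless you need it for long incubations.

If your assay uses the ferric complex, load an aliquot on the day with about 0.9 equivalents of ferric chloride from a dilute HCl stock, then add buffer, so the iron binds before it can precipitate.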